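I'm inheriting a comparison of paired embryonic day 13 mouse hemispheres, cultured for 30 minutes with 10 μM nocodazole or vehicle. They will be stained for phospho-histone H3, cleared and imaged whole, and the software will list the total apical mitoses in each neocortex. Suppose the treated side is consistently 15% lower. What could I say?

A modest fall after a shape-changing treatment makes me ask what the count is divided by, since a swelling denominator can pass for a shrinking numerator. Nocodazole can lengthen the apical surface about 1.2–1.3-fold, taking roughly 20% off mitoses per micrometre. That varies by lab, so per-length work calls for measuring the stretch and multiplying by it.

Here, however, length never enters the calculation. Each number covers an entire neocortex, and cells that drift apart in any direction are still counted once.

I'll compare the paired totals as they stand. I could say that treated cortices contain fewer apical mitotic cells, which is compatible with reduced nuclear arrival without proving it.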